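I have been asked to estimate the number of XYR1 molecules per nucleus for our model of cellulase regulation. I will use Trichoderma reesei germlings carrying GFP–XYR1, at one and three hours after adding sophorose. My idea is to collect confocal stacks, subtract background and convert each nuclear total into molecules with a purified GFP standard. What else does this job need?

My standard counts fluorophores, attached or otherwise. Nuclei reportedly glow strongly at this stage, yet in non-denaturing extracts the full-length band fades as GFP-sized bands grow. I therefore need an anti-GFP blot from both imaging times. Extraction might be doing the cutting, so I will run my normal extract beside cells from the same harvest lysed immediately in TCA. If both TCA samples are mostly intact, I will convert brightness to XYR1 molecules. If fragments remain prominent, I will report nuclear GFP only and give the modellers whole-cell abundance from the full-length TCA band.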